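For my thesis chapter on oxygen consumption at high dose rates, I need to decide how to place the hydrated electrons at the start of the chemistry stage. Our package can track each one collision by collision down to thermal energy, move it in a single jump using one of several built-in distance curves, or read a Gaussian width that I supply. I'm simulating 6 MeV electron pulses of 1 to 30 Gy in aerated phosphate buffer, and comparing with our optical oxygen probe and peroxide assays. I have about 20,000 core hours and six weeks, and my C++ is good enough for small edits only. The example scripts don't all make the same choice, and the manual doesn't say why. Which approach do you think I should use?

Use the single jump, with the curve your chemistry parameters were validated against. If this is Geant4-DNA, Meesungnoen2002 is a sensible choice. Placement mainly affects early spur recombination, which your assays see only through the surviving yields, so spend your hours on pulse structure and buffer chemistry.

First check for about 2.6 hydrated electrons per 100 eV at one microsecond in oxygen-free water at low dose rate. Then run 1 and 30 Gy with two different curves, using about a tenth of your budget, and report the difference as model sensitivity. Continue with rate equations out to assay times, since superoxide dismutation returns oxygen and adds peroxide.

Full tracking is worthwhile for studying thermalization itself, and the custom Gaussian for reproducing another group's model.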